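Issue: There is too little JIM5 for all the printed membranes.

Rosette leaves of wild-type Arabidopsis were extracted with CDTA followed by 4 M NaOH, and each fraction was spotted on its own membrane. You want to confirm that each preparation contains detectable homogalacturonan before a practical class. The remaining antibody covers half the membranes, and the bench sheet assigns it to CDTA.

Action: Follow the bench sheet. Leaving out the alkali fraction is misleading in spikemosses, whose pectin emerges mainly in NaOH and can still be detected there by JIM5. It is also risky in untested material. Your samples are Arabidopsis leaves, a well-characterized tissue from which CDTA readily releases homogalacturonan, so that concern does not apply to this check.

Probe the CDTA membranes with JIM5, including a pectin standard and a control without primary antibody. Accept preparations whose spots are clearly above background, and record the result as CDTA-extractable homogalacturonan.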